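When does a rejection say more about the rule than the candidate? Biochemists often accept two proteins as partners only if capturing either brings down the other. In membrane complexes, real partners frequently pass in just one direction, possibly because the tag used for capture is buried or the complex comes apart.

Similarly, the program FTMap recognises drug-binding pockets by counting clusters of simulated probes. The count required in soluble proteins excludes many real pockets in G protein-coupled receptors, probably because other sites compete for probes. Both rules expect every true case to resemble the familiar ones.

**Worked case.**

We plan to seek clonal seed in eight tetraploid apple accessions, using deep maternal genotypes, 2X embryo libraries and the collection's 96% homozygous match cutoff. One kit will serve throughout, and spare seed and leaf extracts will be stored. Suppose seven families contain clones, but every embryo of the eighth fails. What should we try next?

An entire group would have failed a standard established on others, which is just how atypical positives disappear. Like the one-way partner or the low-count pocket, a clone in this family might be real yet unable to qualify. Screening more seeds would only reinforce a false verdict of outcrossing.

For unknown reasons, some apple mothers mismatch their own DNA at low coverage, while relatives of equal ploidy, handled identically, do not. Ranking candidates, which helps with pockets, won't serve, since even a wholly sexual family has top scorers. Leave the family unclassified and sequence one to three fresh libraries of its mother's extract at 2X. If they also score low, model her cutoffs separately. Embryos scoring like those libraries show no evidence of foreign alleles.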